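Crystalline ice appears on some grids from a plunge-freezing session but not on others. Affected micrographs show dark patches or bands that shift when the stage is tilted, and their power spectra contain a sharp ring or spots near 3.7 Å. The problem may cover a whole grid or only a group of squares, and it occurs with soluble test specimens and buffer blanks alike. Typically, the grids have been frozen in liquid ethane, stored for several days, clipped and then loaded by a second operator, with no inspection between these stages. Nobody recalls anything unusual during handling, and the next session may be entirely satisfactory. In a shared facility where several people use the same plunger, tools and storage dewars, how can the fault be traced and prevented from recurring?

The likeliest cause is inconsistent cooling at the plunger, followed by accidental warming during clipping or loading, then storage. Bands that move on tilting are bend contours from sizeable crystals, which usually form during slow freezing. Affected blanks make the specimen an unlikely culprit.

Start with the existing images. Large crystals with spots near 3.9, 3.7 and 3.4 Å indicate hexagonal ice, suggesting warm ethane or an overly thick film. Fine grains with a continuous 3.7 Å ring suggest vitreous ice that later warmed above roughly −135 °C. Then check how failures group. Thick squares implicate blotting, damage near the rim suggests warm tools, and an entire bad box or cassette suggests storage or transfer.

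To locate the step, freeze twelve blanks, recording their order. Inspect three immediately, unclipped if a side-entry holder is available, three after clipping, three after storage and three after the second operator's usual routine. Include a previously verified grid in each load to test the transfer itself. Because the fault is intermittent, repeat this over several sessions.

At the plunger, keep the cup full and the ethane near −180 °C, checked with a thermocouple or by a thin rim of solid. Wait for it to cool again after topping up or melting it, an easily forgotten step. If only thick squares crystallise, blot a second or two longer and check for bent tweezers or uneven pads.

During handling, cool dry tools until vigorous boiling stops, keep grids submerged and move boxes in nitrogen. Provide spare tools so that nobody hurries a freshly dried, warm one back into use. Give one person responsibility for dewar levels, and keep canisters low while searching, since retrieving one box can warm everyone else's.

Finally, log the operator, freezing order, storage position and load for every grid, and screen one from each session promptly. If verified grids deteriorate with different people loading, have the transfer device and autoloader checked.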